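X-ray crystallography is meant to show how a compound sits in a protein. I read that a bound quinoline N-oxide can rearrange, probably because of the beam, with its oxygen shifting from nitrogen to carbon. The stock can be pure and a model of it still wrong.

Hot thiolate is meant to take methyl groups off sulfur. With two such sulfurs on linked rings, it can remove one sulfur altogether and form a new ring, easily missed by NMR. What connects these for me is that knowing what enters a procedure doesn't establish what comes out.

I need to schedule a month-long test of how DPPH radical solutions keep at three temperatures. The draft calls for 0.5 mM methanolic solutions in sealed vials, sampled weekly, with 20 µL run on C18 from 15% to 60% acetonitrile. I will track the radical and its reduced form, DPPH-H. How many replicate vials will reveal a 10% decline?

I would be following a fragile species with a method I assume leaves it intact. If the method also converts it, that conversion gets mixed into the change I want. My beam or hot reagent is the separation, and my altered product is DPPH-H. Fresh solutions would look partly decayed, and real declines would look proportionally too large. Replicates can't average away that bias.

Water-rich gradients consume DPPH and can abolish its peak even at 1 mM, so the first day goes to injecting fresh DPPH at 0.5 to 3 mM under my gradient. I'll plot the radical/DPPH-H area ratio, at 517 and 330 nm respectively, and see where it flattens, perhaps near 2 mM. I'll store and inject at 2.5 mM, provided a 10% decline stays on that plateau, and use the scatter between vials at that concentration to set the replicate number.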